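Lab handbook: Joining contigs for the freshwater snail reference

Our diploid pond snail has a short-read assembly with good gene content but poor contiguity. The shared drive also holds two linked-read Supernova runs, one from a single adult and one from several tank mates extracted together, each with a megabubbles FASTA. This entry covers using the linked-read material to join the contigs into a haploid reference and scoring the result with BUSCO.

1. Set both megabubbles files aside. They contain both haplotypes, which scaffolding can carry into clean contigs, leaving many or most complete BUSCOs falsely duplicated.
2. Export the single adult's run as pseudohap2 and keep one file, because pooling probably adds redundancy.
3. Check that file for duplicated BUSCOs, half-depth regions and length above the adult's k-mer estimate, since extra allelic copies can survive export.
4. If these indicate leftover alleles, run Purge Haplotigs and recheck.
5. Scaffold, then repeat BUSCO to confirm that joining added no copies.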